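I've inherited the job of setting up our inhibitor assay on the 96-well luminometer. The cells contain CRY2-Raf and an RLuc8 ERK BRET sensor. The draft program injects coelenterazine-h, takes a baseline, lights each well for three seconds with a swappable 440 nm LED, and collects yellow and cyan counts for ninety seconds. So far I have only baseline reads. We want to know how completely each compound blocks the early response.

My whole read falls inside the two minutes during which 440 nm light can leave RLuc8 dimmed. Lost cyan raises the ratio, so even fully inhibited wells could look active. I'll fit a narrowband 490 nm source and give 100 ms, beginning around 55 µW/cm², which should still engage CRY2. That dose is unverified on this instrument, so I'll confirm activation independently and tune it. I also need flashed wells with sensor and substrate but no CRY2 to stay flat. Dark wells would miss the problem entirely.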